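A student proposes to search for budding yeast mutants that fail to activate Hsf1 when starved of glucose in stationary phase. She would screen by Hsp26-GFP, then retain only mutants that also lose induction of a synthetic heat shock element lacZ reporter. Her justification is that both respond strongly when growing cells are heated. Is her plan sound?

Question 1. Does heat justify her confirmation step?

No. In BY4741, starvation can raise Hsp26-GFP while lacZ responds poorly, leaving little induction for a mutant to lose.

Question 2. Can she assume that pattern?

No. The evidence is thin and labs disagree. She should test both reporters in three wild-type cultures at her intended phase, with mock, heat and two starvation levels, sampled early and late.

Question 3. What if only GFP detects starvation?

She should screen with GFP, drop the lacZ requirement, and test Hsf1 dependence separately before calling any hit an Hsf1 regulator.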